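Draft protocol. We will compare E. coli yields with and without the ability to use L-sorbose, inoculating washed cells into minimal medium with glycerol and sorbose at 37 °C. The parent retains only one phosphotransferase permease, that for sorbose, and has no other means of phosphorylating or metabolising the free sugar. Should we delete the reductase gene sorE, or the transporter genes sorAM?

Comments. Nutrient carryover might be a concern, but washing deals with it. Removing one route and reading only the outcome can mislead, as when a fragment of the protein Alix loses one contact with its partner but still binds through another. Similarly, ordinary sorAM mutants can keep growing on sorbose, probably through related permeases, which usually makes sorE the better target.

That requires a second source of sorbose phosphate, and this parent has none. Deleting its transporter cuts the supply, whereas deleting sorE could leave an inhibitory intermediate accumulating. Take the transporter option.

1. Delete sorAM in frame and confirm the junction.
2. Inoculate replicate parent and mutant cultures at equal density.
3. Grow them as drafted and compare final yields.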